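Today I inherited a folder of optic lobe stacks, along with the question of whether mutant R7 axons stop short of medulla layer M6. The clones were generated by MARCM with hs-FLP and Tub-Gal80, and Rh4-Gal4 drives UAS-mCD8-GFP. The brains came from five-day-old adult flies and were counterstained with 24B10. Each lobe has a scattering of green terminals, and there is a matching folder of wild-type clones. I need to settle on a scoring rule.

Counting every green axon as clonal goes wrong in larval GMR-Gal4 preparations, because Bolwig's nerve, the larval optic nerve, can stay green despite Tub-Gal80 and add a false projection to each lobe. My stacks, though, come from adults carrying Rh4-Gal4. That driver labels a subset of R7 cells, and neither the larval nerve nor its adult derivative expresses Rh4. The usual rule therefore holds. I will score every green terminal blind, assign its layer using 24B10 and compare the fraction stopping short of M6 per animal between genotypes.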